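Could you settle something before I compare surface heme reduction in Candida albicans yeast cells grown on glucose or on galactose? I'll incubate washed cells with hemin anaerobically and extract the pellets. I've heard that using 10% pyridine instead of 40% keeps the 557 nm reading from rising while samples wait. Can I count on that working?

Yes. With C. albicans yeast cells, 10% pyridine gives a fairly steady ferrous reading, whereas 40% gives a rising one that exaggerates reduction.

Stay in the anaerobic chamber and use fresh, deoxygenated, ferricyanide-free 10% pyridine in 0.2 M NaOH. Extracting for 1–2 minutes is a serviceable routine. Pellet the cells, adjust the cleared liquid to 20% pyridine, and scan it in a sealed cuvette. Express the corrected A557 as a percentage of its value after dithionite. Do this across several hours of incubation, and compare the glucose and galactose slopes.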